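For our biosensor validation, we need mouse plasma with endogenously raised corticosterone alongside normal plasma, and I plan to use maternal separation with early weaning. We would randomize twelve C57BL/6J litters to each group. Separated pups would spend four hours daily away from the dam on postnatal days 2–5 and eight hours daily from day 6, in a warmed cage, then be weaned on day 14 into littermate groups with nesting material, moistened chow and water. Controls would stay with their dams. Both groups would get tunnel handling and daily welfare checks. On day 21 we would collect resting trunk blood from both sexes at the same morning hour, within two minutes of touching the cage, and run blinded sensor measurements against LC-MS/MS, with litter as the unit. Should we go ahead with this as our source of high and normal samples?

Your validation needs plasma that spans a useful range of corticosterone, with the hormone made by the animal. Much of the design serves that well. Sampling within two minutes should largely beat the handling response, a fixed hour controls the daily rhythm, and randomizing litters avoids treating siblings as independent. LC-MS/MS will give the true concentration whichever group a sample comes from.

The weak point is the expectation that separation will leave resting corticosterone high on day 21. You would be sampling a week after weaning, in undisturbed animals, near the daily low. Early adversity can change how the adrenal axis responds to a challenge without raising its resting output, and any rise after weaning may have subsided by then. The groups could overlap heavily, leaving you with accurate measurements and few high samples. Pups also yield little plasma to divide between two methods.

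What would still be driving the hormone up a week after weaning? The obvious candidate is undernutrition, since pups weaned on day 14 depend entirely on the food you provide, and underfeeding raises corticosterone. Moistened chow is complete and easy to eat, so it largely removes that stress. The diet could therefore decide whether this model gives high samples at all, and on yours there is a real risk of little or no rise. A nutritionally incomplete recovery gel alone might produce one, but by adding malnutrition, which is hard to justify when you only need endogenous hormone.

I would not go ahead as planned. With the protocol amended, randomize normally reared adults of both sexes to resting morning collection or collection straight after 30 minutes of restraint, keeping your blinded comparison. That should give a severalfold difference and also solves the shortage of plasma. Run the first few samples by LC-MS/MS to confirm that they span the sensor's range before using the remaining mice.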